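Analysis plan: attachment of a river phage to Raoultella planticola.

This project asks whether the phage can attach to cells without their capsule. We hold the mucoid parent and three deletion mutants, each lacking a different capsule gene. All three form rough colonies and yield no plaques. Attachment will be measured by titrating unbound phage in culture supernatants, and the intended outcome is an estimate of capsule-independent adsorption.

Equally rough, resistant mutants can adsorb most phage or hardly any, and some, even ΔwcaJ, retain large polysaccharide. We will therefore analyse each mutant separately.

At matched densities, we will calculate 100 × (1 − free titre / time-matched cell-free titre) at 10 and 60 minutes, sampling the parent only before progeny release. Extracts from equal cell numbers will be compared on alcian blue gels. Binding will provisionally count as capsule-independent only where polymer is undetectable. Because outside evidence is inconsistent, we will check whether binding tracks polymer in Raoultella.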